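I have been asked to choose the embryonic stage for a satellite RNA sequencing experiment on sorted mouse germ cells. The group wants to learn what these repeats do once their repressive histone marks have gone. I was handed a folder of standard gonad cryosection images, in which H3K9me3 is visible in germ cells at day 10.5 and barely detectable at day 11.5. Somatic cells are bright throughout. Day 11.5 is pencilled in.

That apparent drop could come from routine fixation, which can leave day 11.5 germ cells dark despite retained H3K9me3. Bright neighbours cannot reassure me, since they stain either way. I might be planning around a mark-free stage that does not exist.

Before booking the sorter, I will post-fix spare sections for 30 minutes at 37 °C in 4% paraformaldehyde, instead of trying antigen retrieval, and restain beside a briefly fixed slide. I will also stain nuclear spreads from fresh gonads. Unless both preparations show absence, our premise needs rewriting.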